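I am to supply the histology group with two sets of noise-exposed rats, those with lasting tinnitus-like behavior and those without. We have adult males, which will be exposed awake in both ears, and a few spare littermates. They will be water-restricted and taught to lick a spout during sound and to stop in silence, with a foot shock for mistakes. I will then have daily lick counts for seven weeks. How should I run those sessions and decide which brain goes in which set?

In many exposed rats, licking in silence survives seven weeks of daily testing with mild, capped, intermittent shock, while shams stay suppressed. So I needn't switch the shock off to protect the signal. Daily testing without it isn't established, and in spaced, shock-free sessions even shams exceed their baseline cutoff, which gives false positives. That rests on few animals, and the cause could be missing shock or missing practice.

My plan is as follows.

1. I will randomly mix 200 sound trials across five frequency bands with 50 silent trials, each lasting 8 seconds, and reward every third lick during sound only.
2. Each rat gets the lowest 1-second shock that breaks spout contact, typically 0.25–0.75 mA, never in the first 2 seconds of silence.
3. By final training I will shock at most half of silent licks, up to ten per session. That schedule and current stay after exposure.
4. I will score silent licks by preceding band, excluding lick-free runs that begin with a sound trial, since an idle rat looks suppressed.
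5. Over four baseline sessions, each rat must average at most one lick per silent trial in every band. That is my cutoff.
6. The littermates become trained shams, with identical shock rules and test days.
7. Nearly all exposed rats start positive, so I will classify in weeks five to seven, calling a rat positive if any band consistently exceeds the cutoff.

I also need unchanged sound-trial licking and recovered hearing thresholds in both sets. Negative rats get salicylate (350 mg/kg intraperitoneally), with a saline control. Crossing the cutoff at three hours shows they can still respond, though it doesn't exclude weaker tinnitus masked by relearning. The labels will describe behavior, since what the rats hear is unconfirmed.

The shock stays on. I will use the cutoff if shams stay within it, and otherwise the range of time-matched shams.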